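A protein purifier naturally assumes that anything soluble with a histidine tag will stick to nickel resin. Yet tagged proteins fused to positively charged peptides often run straight through. The tag may be hidden, although clumping could also explain it. Either way, failure to capture something need not mean that it is missing.

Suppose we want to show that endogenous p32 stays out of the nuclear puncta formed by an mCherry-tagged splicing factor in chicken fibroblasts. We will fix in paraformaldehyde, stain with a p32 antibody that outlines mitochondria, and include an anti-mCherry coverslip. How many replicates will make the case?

This claim also rests on something failing to bind, and a covered site would fail in every repeat. With the antibody as resin and p32 as cargo, replication could merely make a false absence look precise.

An antibody can see p32 in mitochondria, nucleoplasm and cytoplasmic clumps yet miss it in puncta, possibly through masking. Anti-mCherry tests only penetration. Before budgeting replicates, express p32 with GFP replacing roughly its first 75 residues, removing the mitochondrial targeting signal. Stain with the same p32 antibody and a far-red secondary. Replicate your negative only if the stain tracks GFP within the splicing factor's puncta. Otherwise, report recruitment as undetermined.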